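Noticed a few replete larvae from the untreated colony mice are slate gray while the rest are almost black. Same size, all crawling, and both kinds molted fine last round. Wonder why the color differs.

This is most likely normal variation in the blood meal. With both kinds the same size, active and molting well, I have no reason to suspect a colony problem.

The color is mostly gut contents seen through stretched cuticle, so a couple of ordinary things could shift it.

- The meals may differ. Larvae take in tissue fluid and inflammatory cells as well as red cells, and the mix varies by bite site. Less hemoglobin makes a paler tick.
- They may have dropped at different times. Appearance changes as the meal is digested, white guanine waste accumulates and the cuticle begins separating before the molt.

If I'm curious, I can put ten of each shade from the same mouse and collection into separate vials and photograph them dry, under the same light, for a few days. Converging colors would suggest timing, while a lasting difference would favor meal composition.

Otherwise I can keep using both, spreading them evenly across experimental groups. I'd only look further if one kind began shriveling, growing mold or failing to molt, remembering that healthy larvae also go still before molting. A photo of both shades belongs in the scoring guide, so nobody mistakes gray for a drug effect later.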